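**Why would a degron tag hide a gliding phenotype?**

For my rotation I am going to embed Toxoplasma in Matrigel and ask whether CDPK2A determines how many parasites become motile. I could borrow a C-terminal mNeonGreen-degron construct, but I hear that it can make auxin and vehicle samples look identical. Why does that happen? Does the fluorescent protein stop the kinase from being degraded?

**Best answer**

Degradation works. In the line where this is known to happen, auxin still affects ionophore-induced egress, plaques and competitive growth. The gliding comparison fails because the untreated parasites already move less often than their untagged parent, and depletion adds nothing to that deficit.

Why they start low is less certain. Most likely mNeonGreen weakens the kinase, though nobody should rule out differences in how the lines were made. Either way, the degron with HA gives parental gliding without auxin, and you can expect about half as many movers with it.

Check depletion on an HA blot, trying 3 hours of 500 µM IAA first. Then score the fraction moving, which reveals a defect that speed does not, in parent and tagged line with and without auxin. Do at least three biological replicates. Keep a line that starts at the parental level or responds more than the parent, mentioning that a low start may understate the effect. An impaired, unresponsive HA line would need an independent perturbation.

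For your rotation, pass on the borrowed construct and make the HA version.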